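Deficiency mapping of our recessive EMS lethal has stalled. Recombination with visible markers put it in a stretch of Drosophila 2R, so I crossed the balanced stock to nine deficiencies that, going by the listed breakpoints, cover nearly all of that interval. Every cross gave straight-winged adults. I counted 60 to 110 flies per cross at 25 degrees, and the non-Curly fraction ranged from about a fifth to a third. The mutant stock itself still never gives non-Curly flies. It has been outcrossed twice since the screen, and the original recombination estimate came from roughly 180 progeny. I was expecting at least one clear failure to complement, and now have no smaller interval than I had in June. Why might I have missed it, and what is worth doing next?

My best bet is that the lethal lies in a coverage gap or just outside your interval. Listed breakpoints can be approximate, and 180 progeny leave several map units of uncertainty. Complementation predicts one third non-Curly, and a fifth is not alarming as the lowest of nine crosses that size.

Next most likely is a second lethal, which could survive two outcrosses and pull your mapping towards a position between the two. The balanced stock would look the same either way. A deficiency stock could also be wrong, or weak Curly could be passing as straight. Check that each deficiency stock is balanced as you assume, and repeat the lowest crosses, counting about 200 flies. A weak allele is less likely, since these usually get worse over a deficiency.

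I'd check coverage in FlyBase, then order molecularly defined Exelixis, DrosDel or BSC deficiencies across the gaps and about five map units beyond each end. Test any doubtful deficiency against a known lethal it should uncover. Some gaps contain haploinsufficient genes, so use lethal alleles of individual genes there.

If everything complements, remap with several hundred progeny and closer flanking markers, keeping recombinants as stocks. Lethality tracking with both sides separately suggests two hits. The fallback is sequencing heterozygotes against the parental strain or another mutant from the screen, then testing candidates by complementation.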